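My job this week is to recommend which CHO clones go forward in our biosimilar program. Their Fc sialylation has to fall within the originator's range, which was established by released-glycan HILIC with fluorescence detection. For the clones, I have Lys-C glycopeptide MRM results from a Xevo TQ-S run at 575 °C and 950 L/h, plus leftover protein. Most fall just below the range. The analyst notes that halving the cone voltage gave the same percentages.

I could reject good clones if the instrument is removing their sialic acid. Halving the cone voltage does not settle that, since the damage can happen as the spray dries.

I first need a direct readout. With the native smaller form separated, I will integrate a sialylated parent (P) and the signal one sialic acid lighter at the same retention time (D), giving F = D/(D + P).

Most of my effort goes into a factorial design covering desolvation temperature, gas flow and capillary voltage, with repeated center runs near 400 °C, 400 L/h and 3 kV. I will model F and parent signal, then take settings that minimize loss while remaining sensitive enough. The evidence behind this is narrow, so I will also screen cone and offset against F.

To match the originator's scale, I will derive k = HILIC fraction/MRM fraction for each glycoform, convert areas A to kA/Σ(kA) and verify the factors on separate samples. Only after remeasuring the clones will I make my shortlist.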